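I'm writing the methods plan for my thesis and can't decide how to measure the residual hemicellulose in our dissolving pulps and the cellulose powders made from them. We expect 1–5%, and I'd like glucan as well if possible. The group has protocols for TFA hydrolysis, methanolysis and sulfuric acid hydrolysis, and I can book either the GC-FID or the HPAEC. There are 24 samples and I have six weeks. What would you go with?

I'd use two-stage sulfuric acid hydrolysis with HPAEC-PAD. It gives glucan and hemicellulose sugars from one digest, without derivatisation, and reaches hemicellulose trapped within the cellulose.

- Treat 100 mg of finely fluffed pulp or powder with 1 mL of 72% acid for an hour at 30 °C, stirring often. Add 28 mL of water and autoclave for an hour at 121 °C. Measure moisture separately.
- Run triplicates, with sugar recovery standards and one reference pulp in every batch.
- Add fucose as internal standard and inject two dilutions, starting around 1:10 for minor sugars and 1:200 for glucose.
- Correct for degradation and convert to polymer mass using 0.88 for pentoses and 0.90 for hexoses.
- Check that totals approach 100% of dry mass before any normalising. Coarse, agglomerated microcrystalline powders can dissolve incompletely, lowering glucan and inflating hemicellulose's share. If one leaves a pellet or falls short, try ball-milling and a four-hour swell at room temperature, checking that glucose rises while xylose and mannose hold steady.

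Check xylose and mannose separation first, using standards with a realistic glucose excess. Very dilute hydroxide, around 1–2 mM, usually helps on a PA1 or PA20 column, with a strong wash between injections.

Methanolysis with GC-FID is better if you need uronic acids, and is my fallback if the separation fails, but it won't give total glucan. TFA also leaves crystalline cellulose largely intact and can underestimate trapped hemicellulose, so I'd skip it.

Allow one week for validation, three for the 72 digests and analysis, and two for repeats and a methanolysis cross-check on four to six samples.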